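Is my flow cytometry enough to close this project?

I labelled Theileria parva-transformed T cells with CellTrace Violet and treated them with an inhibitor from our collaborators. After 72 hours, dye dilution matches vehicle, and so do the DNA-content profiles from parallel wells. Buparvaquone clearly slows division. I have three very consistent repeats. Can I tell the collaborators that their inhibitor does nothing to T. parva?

Best answer: Not yet, because both readouts describe the T cell. A compound can rival buparvaquone at lowering parasite load while the host cycles normally for days, so your result could be a false negative.

Stain cytospins from all three treatments with DAPI and a parasite nuclear marker. Count parasite nuclei in 50 or more cells per treatment in each repeat. The fraction lost is 1 − (treated mean per cell / vehicle mean per cell). Judge the inhibitor by whether that loss exceeds control variation. For now, tell them only that host division was unchanged.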